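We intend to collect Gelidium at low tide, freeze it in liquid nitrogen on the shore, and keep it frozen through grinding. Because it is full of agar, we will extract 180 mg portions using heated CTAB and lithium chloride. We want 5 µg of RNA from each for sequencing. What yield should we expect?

Decay on the journey home is the usual fear, but freezing on the shore takes care of that. I am more concerned that one conspicuous ingredient has decided your method. Tissues that look equally gummy can differ greatly in what obstructs extraction, and where obstacles are few, a long clean-up probably loses more RNA than it rescues.

Gelidium seems to be such a tissue, without the heavy load of phenolics and alginate that probably makes CTAB worthwhile in browns. Expect around 2 µg or less, heated or not, so you would miss your target.

For agar producers, quick guanidine lysis and a silica column give nearer 10 µg, generally more intact. Vortex the frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride with 20 mM each of MES and EDTA. Clear it at 15,000 g for five minutes, add an equal volume of absolute ethanol to the supernatant, and load the column. These figures rest on few species, so confirm them with three portions of one powder before collecting the rest.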